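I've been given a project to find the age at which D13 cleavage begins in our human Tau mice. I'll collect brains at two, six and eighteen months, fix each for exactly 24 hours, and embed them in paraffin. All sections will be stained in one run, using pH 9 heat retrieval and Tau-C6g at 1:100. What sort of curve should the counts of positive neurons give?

Uneven processing could fake an age trend, but equal fixation and a single run take care of that.

Dating an onset assumes that the signal is zero until the event happens. An antibody applied to whole tissue can break that assumption by finding another molecule, which then contributes its own time course.

For Tau-C6g in this protocol, the baseline isn't zero: even wild-type brain stains, despite lacking the epitope. I may well see positive neurons at every age and place the onset too early. Nor can I predict the slope, since no one knows what the other target is. Whatever its shape, the curve wouldn't establish D13 cleavage.

I'll freeze tissue at each age, with matched wild types, and compare 20 µg samples by denaturing blot. Every gel will carry intact recombinant human Tau and a cleaved standard, made by treating 200 ng with 330 ng of active Caspase-6 at 37°C for one and four hours. A Tau-sized band absent from the wild-type and intact lanes would mean that cleavage has begun by that age. I can't call earlier, blank ages cleavage-free, because even on a blot this antibody can miss cut Tau of brain origin.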